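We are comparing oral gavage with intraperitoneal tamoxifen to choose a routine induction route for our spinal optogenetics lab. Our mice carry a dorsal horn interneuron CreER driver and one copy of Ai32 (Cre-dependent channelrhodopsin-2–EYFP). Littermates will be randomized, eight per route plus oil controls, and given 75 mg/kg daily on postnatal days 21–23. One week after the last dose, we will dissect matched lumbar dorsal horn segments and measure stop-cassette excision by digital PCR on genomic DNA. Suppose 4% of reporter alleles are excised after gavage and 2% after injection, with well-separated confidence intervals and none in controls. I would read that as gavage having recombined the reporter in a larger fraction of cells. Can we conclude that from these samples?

The claim requires the fraction of excised alleles to track the fraction of recombined cells, and the two groups to have comparable cell populations in the denominator.

The first requirement follows from the genotype. With one Ai32 copy, each diploid nucleus contributes one reporter allele, which is either excised or intact. Unlike fluorescence or transcript abundance, this signal cannot rise because the same cells express more reporter. The excised cassette could persist as a circle in nondividing neurons, but it would not create a second recombined chromosomal locus. Even if every circle were counted as an extra intact allele, 4% and 2% would become about 3.8% and 2.0%, preserving the order.

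The denominator deserves more scrutiny, since the tissue contains glia and many neurons outside the driver population. These dilute the signal, but littermates are randomized and segments matched, so dissection variation should add scatter without favoring either route. Intraperitoneal oil can cause inflammation, yet it would have to double the number of dorsal horn nuclei to explain this result by dilution, which is implausible for peritoneal irritation.

Tamoxifen-independent recombination is addressed by the negative oil controls. The routes may differ in absorption and clearance, but that is part of the comparison, and because excision is permanent, the assay records what has accumulated by a common endpoint. Finally, bulk DNA cannot identify the recombined cells or establish what percentage of the target interneurons they represent. The proposed reading depends on neither, as it concerns only the fraction of cells in the sampled tissue.

Given the stated result, the conclusion is supported. Gavage recombined the reporter in a larger fraction of cells in the sampled dorsal horn, by an estimated factor of two, and the comparison can go ahead as planned.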